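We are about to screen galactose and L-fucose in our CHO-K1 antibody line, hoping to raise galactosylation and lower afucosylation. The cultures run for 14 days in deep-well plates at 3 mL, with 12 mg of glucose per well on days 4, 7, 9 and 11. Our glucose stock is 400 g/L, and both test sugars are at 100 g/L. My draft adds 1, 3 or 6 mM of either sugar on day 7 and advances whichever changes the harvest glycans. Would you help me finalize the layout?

The most valuable change is to make each test sugar a percentage of the sugar feed. Your top dose is about 3 mg per well against 48 mg of fed glucose. At that level you could reject a sugar that works well when substituted for part of the glucose, and close replicates would give you no warning.

Lay out galactose at 10, 21, 42 and 83% by mass, and fucose at 8, 17, 33 and 67%. Put glucose-only wells on each plate. If you blend the two, start with their sum under about 85%.

For fraction f, pipette f × 120 µL of test sugar and (1 − f) × 30 µL of glucose. Those volumes come from dividing 12 mg by each stock concentration. A 17% fucose well therefore gets 20.4 µL of fucose and 24.9 µL of glucose. Repeat this at all four feeds, equalizing volumes with sterile water.

Alongside these, place wells with the same test sugar amounts and dates but the whole 30 µL of glucose. Replacement has not helped in every lab, and its apparent advantage has not been disentangled from dose and timing. This pairing shows whether withholding glucose matters for your line.

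During the run, sample for glucose, osmolality and viability, particularly with high fucose, which is poor fuel. Where glucose is used up, step f down. Routinely adding it back would change the condition.

At harvest, measure titer and galactosylation, and obtain complex afucosylation by taking high mannose away from total afucosylation. Normalize to controls afterward.

Advance the smallest percentage giving a worthwhile change at acceptable titer. For fucose, expect a middle setting, as the highest can lose around a fifth of your product. Finally, repeat the winners with your production line in bioreactors under pH control, because plates may understate the shift.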